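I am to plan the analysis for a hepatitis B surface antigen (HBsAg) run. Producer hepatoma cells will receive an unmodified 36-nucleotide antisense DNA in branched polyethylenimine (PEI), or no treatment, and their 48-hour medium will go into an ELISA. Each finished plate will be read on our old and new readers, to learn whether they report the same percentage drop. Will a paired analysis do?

A whole complex is being set against nothing, which normally lets the effects of material and delivery pass for targeting. That could well happen in these cells. Branched PEI with DNA this long can halve secreted HBsAg without targeting or toxicity, so a claim about the sequence would need a length-matched non-targeting complex.

But that error requires me to attribute the drop to something, and I am only asking whether two instruments agree. Both will see the same wells, whatever lowered the antigen in them.

The design can stand, and pairing is right. I'll read each plate promptly on both machines, calculate the percentage drop from each, and report the mean paired difference with limits of agreement.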